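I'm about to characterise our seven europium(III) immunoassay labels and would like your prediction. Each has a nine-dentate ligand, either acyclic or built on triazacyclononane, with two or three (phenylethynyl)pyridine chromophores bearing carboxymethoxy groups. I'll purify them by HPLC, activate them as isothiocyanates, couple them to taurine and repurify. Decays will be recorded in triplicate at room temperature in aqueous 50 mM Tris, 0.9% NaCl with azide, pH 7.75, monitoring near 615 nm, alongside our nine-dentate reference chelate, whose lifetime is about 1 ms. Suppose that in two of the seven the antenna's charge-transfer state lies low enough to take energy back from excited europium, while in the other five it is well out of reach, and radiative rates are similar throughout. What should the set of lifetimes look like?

The first thing I notice is the nine donor atoms, because water bound to europium would shorten the lifetime and could be mistaken for back-transfer. Both scaffolds should fill the coordination sphere, though, leaving essentially no room for water. That also limits access by azide, and your reference sits in the same buffer. Taurine capping and repurification remove the reactive groups and most stray species, so I see little to blur the comparison.

With similar radiative rates, the differences should then come from the extra decay route. I would expect five labels to cluster near the reference, at roughly 1 ms, with small differences between scaffolds and essentially single-exponential decays. The two with accessible charge-transfer states should be distinctly shorter. For illustration, an added net loss of 1,000 per second would give 0.5 ms, and 4,000 per second would give 0.2 ms.

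Their actual values depend steeply on the energy gaps, so those two need not match each other. Having three chromophores instead of two should mainly increase absorption, leaving that five-and-two pattern intact.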